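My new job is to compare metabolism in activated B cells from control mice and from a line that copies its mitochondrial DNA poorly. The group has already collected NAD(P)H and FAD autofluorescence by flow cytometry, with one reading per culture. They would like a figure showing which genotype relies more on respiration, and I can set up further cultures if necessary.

My instinct says NADH should pile up, but that describes sudden inhibition. Long-impaired cells may never gain the NAD(P)H that activation normally brings, giving a higher FAD/(NAD(P)H+FAD) while respiring less. I therefore need resting cells beside activated ones for each genotype, held 45–60 minutes in glucose-free or glucose-containing medium. Then I will track NAD(P)H before and after oligomycin, titrating near 10 µM. A climb indicates respiration, whereas a flat trace with a high starting ratio suggests a defect. Findings elsewhere are inconsistent, so I will check my interpretation against oxygen uptake.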